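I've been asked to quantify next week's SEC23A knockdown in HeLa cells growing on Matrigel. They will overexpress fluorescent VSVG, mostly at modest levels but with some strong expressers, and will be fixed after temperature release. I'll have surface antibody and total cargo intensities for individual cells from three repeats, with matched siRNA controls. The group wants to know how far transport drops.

One mean would understate the loss in strong expressers, on Matrigel too. I expect roughly a tenth in modest cells and nearly a third in bright ones, though those figures rest on little evidence.

So I'll keep healthy bright cells, rule out saturation, and calculate background-corrected surface/total ratios. I'll fix common expression bins first, then compare knockdown with control within each, across repeats. Unless the effect is flat over a well-sampled range, with similar expression in both conditions, the group gets one answer per bin.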